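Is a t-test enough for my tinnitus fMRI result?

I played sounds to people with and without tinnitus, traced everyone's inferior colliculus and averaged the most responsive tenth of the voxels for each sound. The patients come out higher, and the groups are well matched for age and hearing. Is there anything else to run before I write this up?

Yes, try a second outline. Such an increase can vanish with a common template and fixed voxels. Limited evidence suggests that the outline matters most and can shift patients more than controls, which matching cannot rule out.

Analyze blinded tracings and a template, choosing the top 10% within each both per sound and by one omnibus F-test. Report all four group differences with confidence intervals. Then, holding selection constant, compare each person's traced-minus-template amplitude between groups. Be firm only if direction and approximate size hold across outlines. Otherwise, call the result method-dependent.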